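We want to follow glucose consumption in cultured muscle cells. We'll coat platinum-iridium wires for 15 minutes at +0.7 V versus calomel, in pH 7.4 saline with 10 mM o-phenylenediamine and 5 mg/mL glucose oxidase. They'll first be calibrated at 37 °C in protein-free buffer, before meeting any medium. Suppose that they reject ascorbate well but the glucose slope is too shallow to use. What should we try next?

Most people would blame fouling by serum, but your wires won't have touched any at that stage.

I'd look at the fact that your active ingredient gets aboard only by being caught in a growing coat, and that you're growing the coat from a weak solution. Such a layer can close over completely while catching very little. A tight barrier therefore tells you nothing about its contents. More concentrated building material may sweep more protein in as it precipitates, but nobody has established that.

In your case, good ascorbate rejection would show only that the polymer had sealed. It could be holding too little working oxidase, and you might abandon a usable method in the belief that it can't resolve what your cells consume.

Try 300 mM monomer next. Enzyme loading in these films can depend steeply on that concentration, and having more enzyme per monomer doesn't mean that more is trapped. At 10 mM you can lose roughly fiftyfold in sensitivity with blocking almost untouched, whereas at 300 mM, 1 mg/mL enzyme can do as well as 5. Reports from different labs conflict, so make several wires at each monomer concentration on the same day. Divide each wire's glucose slope by its hydrogen peroxide slope, to separate an enzyme problem from a detection problem. Good sensors give about 2%. If dilution is your trouble, the 10 mM wires should fall far below that, and the 300 mM wires should come close.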